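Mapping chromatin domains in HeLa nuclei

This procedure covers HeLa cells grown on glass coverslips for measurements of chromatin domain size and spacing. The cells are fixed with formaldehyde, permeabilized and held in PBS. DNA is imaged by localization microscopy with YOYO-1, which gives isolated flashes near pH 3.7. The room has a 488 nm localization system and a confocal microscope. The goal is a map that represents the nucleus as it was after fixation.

Lower the pH over several hours by letting glucose oxidase work on the mounted sample. A direct switch to acid can remove about 40% of nuclear volume in ten minutes, despite fixation and even in nearly salt-free water. It also brings high background, fast bleaching and few localizations.

1. Prepare a control coverslip. Pulse its living cells with EdU for about 12 minutes and attach a spectrally separate dye after fixation, so that replication foci serve as landmarks.
2. Treat all coverslips with RNase to remove competing RNA. Stain with about 12 nM YOYO-1 for 45–60 minutes, allowing dye to reach the nuclear center, and wash.
3. Take 3D confocal stacks of control nuclei in PBS as a baseline, and save their positions.
4. Seal the cells in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. The reaction removes oxygen and slowly makes gluconic acid. **Always mix this just before use**, because an old batch is already acidic and delivers the sudden drop. Pyranose oxidase is no substitute, since it does not acidify.
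5. Wait three to five hours, following pH in a parallel preparation. It should pass below 4 around three hours and level off near 3.7 by five. This slow approach is what limits distortion.
6. Record when fluorescence is about 20% of its starting value and separate flashes appear at 1–2 kW/cm² with the 488 nm laser.
7. Reimage the same control nuclei. Compare volumes, nearest-neighbor distances between focus centroids, and focus counts. Expect to detect about a tenth fewer foci, which inflates distances, so a small increase does not prove swelling.

The 40% estimate rests on little data from one human line and does not apply to samples acidified slowly. Rely on your own control, remembering that confocal images cannot verify the finest structure.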